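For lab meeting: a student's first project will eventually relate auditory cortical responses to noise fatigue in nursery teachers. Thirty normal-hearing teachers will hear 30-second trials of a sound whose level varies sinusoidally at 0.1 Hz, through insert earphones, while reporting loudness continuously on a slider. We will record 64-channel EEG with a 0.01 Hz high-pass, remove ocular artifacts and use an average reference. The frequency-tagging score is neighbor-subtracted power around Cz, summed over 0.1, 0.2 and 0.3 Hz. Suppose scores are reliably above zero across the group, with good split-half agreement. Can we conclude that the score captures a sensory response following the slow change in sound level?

A positive score establishes that power at the tagged frequencies exceeds that in neighboring bins. Attributing it to hearing requires that nothing else plausibly produce the excess.

Several alternatives are reasonably controlled. Insert earphones make electrical pickup unlikely, the 0.01 Hz high-pass preserves the modulation frequency, and ocular correction reduces eye contributions. Slow background drift deserves more thought, since a 30-second trial gives bins only 0.033 Hz apart and neighbor subtraction on a steep spectrum is biased. However, for a smoothly falling, convex spectrum, symmetric neighbors average above the central bin, which tends to make the score negative.

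The slider is harder to dismiss. Each teacher follows the loudness by moving a hand back and forth every ten seconds, so movement preparation, execution and somatosensory feedback all repeat at exactly 0.1 Hz. Hand speed and reversals peak twice per cycle, contributing at 0.2 Hz, and departures from smooth tracking can add 0.3 Hz. Slow movement-related potentials are prominent around Cz, which lies near the supplementary motor area and is also where auditory responses project. Neither ocular correction nor average referencing removes them.

Consistent tracking could therefore yield positive scores across the group and excellent split-half agreement with little auditory contribution. A later association with noise fatigue could likewise reflect tired teachers moving the slider differently. Regressing out slider position would not settle this, because it closely follows sound level.

The sensory conclusion is not yet justified, as there is a serious risk that the score substantially reflects movement. The EEG score should instead come from listening blocks with the same sound and no continuous response, with loudness ratings collected separately. A peak that persists in those blocks would support a response following the sound level.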